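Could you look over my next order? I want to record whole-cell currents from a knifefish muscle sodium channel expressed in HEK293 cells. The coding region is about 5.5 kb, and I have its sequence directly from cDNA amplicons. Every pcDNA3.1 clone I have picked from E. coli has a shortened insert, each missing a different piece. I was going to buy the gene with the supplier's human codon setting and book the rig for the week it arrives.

Change the order, because a sodium channel gene that rearranges in bacteria can keep doing so after routine optimization. Ask for the same protein encoded by DNA as unlike the fish sequence as practical. At each position, take the synonymous codon with the most changed bases, then remove repeats, promoter-like motifs, extreme GC content and rare-codon runs. Confirm the translation and have the supplier's optimizer switched off. This approach has worked for frog channels, but evidence is thin, so regrow your clone and sequence it completely before booking the rig.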